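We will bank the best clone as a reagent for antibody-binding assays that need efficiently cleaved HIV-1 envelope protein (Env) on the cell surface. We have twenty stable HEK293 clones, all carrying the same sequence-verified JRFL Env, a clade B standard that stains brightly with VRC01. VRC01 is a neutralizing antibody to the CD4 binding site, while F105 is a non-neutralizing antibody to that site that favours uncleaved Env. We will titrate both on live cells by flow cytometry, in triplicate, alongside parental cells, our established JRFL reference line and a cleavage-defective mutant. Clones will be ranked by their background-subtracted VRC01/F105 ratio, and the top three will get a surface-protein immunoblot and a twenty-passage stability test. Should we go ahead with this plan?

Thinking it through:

A ratio of two antibodies could reflect differences in their epitopes as well as differences in cleavage. That would matter if we were comparing viral strains, but every clone here carries the same verified JRFL sequence, and VRC01 binds it well. Intrinsic affinity is therefore essentially shared, leaving processing and presentation as the likely sources of variation. The cleavage-defective mutant will show how far the ratio moves when cleavage fails.

Expression will differ with integration site and copy number. To a first approximation, doubling surface Env doubles both signals and cancels out, while titration reveals whether either antibody is limiting. If very high expression overwhelms furin, the extra uncleaved protein should raise F105 binding and lower the rank, which is just what we want.

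The denominator deserves some thought, since well-cleaved JRFL binds F105 weakly and subtracting background could leave a small, noisy number. However, triplicate titrations against parental cells will show when that is happening, and the VRC01 curves will distinguish a bright clone from one that barely expresses. Among bright clones with F105 near background, noise would mostly shuffle candidates that are all suitable. We need one good reagent, with the reference line as a benchmark, so their exact order matters little.

F105 also reports conformation rather than the cut itself, and shedding of gp120 could alter staining. Yet shed gp120 takes both epitopes with it, and the surface immunoblot separately tests whether the finalists display processed protein or uncleaved gp160. Staining live cells keeps intracellular precursor out of the flow measurement, so a misleading ratio is unlikely to carry a poorly cleaved clone all the way to the bank. The twenty-passage test then shows whether its behaviour lasts.

Yes, we should go ahead as planned. The ratio is a sound screen among clones sharing this one Env, and with the controls and follow-up already included, we can be fairly confident that the clone we bank will suit the binding assays.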